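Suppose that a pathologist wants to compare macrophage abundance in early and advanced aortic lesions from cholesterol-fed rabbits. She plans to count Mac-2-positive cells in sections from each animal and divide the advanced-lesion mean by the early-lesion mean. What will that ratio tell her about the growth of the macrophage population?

Let N be the number of cells carrying the rabbit macrophage marker RAM11, and let f be the fraction of them that carry Mac-2. If B cells carry Mac-2 without RAM11, her count is M = fN + B.

Even when B is negligible, her ratio is:

M(advanced)/M(early) = [N(advanced)/N(early)] × [f(advanced)/f(early)].

This equals the RAM11 ratio only if f stays constant. In fact, Mac-2 misses many RAM11-positive cells, and f is lower in advanced rabbit plaques. If N were to triple while f fell to a third of its value, she would see no growth at all.

One count cannot supply both unknowns, so she must measure them. She should co-stain RAM11 and Mac-2, include a nuclear stain and matched IgG controls, and count throughout each plaque cross section. The RAM11 count gives N, and the double-positive count divided by N gives f.

Since a marker does not establish a cell's origin, N is no guaranteed macrophage total. She should report it as RAM11 content, and compare N and f separately between stages.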